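How long must one wait before calling a result negative? In mutant mice with poor uterine glands and weak progesterone signalling, the protein LIF fails to rescue implantation on the normal day. Rescue is nevertheless possible, because the uterus simply becomes ready about a day late.

Likewise, some cancer lines appear untouched by an MTAP enzyme inhibitor after six days, long enough for a known sensitive line. By twelve days they respond strongly. Extra enzyme production may explain their temporary protection.

The mechanisms differ, but both tests allow only the time that a prompt responder needs.

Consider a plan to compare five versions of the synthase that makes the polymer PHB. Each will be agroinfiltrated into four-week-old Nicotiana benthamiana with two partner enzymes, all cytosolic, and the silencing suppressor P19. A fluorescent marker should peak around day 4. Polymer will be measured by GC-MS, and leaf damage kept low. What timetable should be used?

An early, conspicuous event invites us to schedule a later one around it. Doing so scores delayed capacity as absent capacity. The marker here is the prompt responder, while the polymer resembles the unready uterus or the slowly yielding cells. At day 4, excellent and useless synthases could give identical blanks.

Cytosolic PHB can remain below detection at days 3–5, probably because accumulation trails well behind expression, so an early harvest to spare the leaves may sacrifice the measurement. The analogies cannot supply the schedule, particularly as transient expression fades. What works in this system is to repeat the infiltration in the same areas on day 5 and harvest on day 13. Use about ten biological replicates per synthase, treat pathway-free controls identically, and record damage at harvest.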